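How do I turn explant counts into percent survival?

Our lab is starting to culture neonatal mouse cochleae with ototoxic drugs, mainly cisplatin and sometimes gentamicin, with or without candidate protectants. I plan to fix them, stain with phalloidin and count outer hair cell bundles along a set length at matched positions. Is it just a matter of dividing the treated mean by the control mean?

The division is fine, but for cisplatin you need to change what you count. The drug can decapitate hair cells, so some of your bundles will have no cell beneath them and survival will come out too high. At 5 μM for 48 hours, think roughly 7% of cells for cisplatin and 2% for gentamicin. Bundles alone are therefore reasonable for gentamicin under those conditions.

Add a myosin VIIa antibody to reveal the bodies, and take stacks through the full depth of the cells. Scroll through the slices, because flattening them can put a stray bundle over the cell next door. Score a cell as intact only when the bundle has its own body. Note bundleless bodies separately, as they may still be living. Then use 100 × mean treated intact count / mean control intact count, region by region, with the same rule for every group you compare.

Those percentages rest on thin evidence, so don't simply subtract them. Whenever you change drug, dose or duration, double-label a pilot and see what fraction of bundles lacks a body.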